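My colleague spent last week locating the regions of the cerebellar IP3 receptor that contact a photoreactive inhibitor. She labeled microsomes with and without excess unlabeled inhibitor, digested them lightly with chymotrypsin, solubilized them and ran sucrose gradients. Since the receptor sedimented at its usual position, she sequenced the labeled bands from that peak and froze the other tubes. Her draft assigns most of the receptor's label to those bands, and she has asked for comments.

The draft can so far describe only label recovered in the peak. A cut receptor may shed a heavily labeled domain in detergent with barely any change in sedimentation. Evidence for this is limited, but she can check. She should run every fraction and the pellet on gels and sequence all competable bands, because receptor pieces near the top can pass for labeled contaminants. She should also label and digest purified receptor and load it unfractionated. Labeled bands found there but missing from her peak would suggest shedding, though purification can alter the pattern.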